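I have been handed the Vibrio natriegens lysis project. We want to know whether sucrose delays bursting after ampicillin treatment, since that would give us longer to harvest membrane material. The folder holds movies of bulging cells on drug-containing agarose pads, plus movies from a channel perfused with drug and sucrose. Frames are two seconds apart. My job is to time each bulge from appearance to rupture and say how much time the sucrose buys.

I should first run the channel without sucrose, keeping the drug, flow rate and medium switch identical, and use that as my baseline. Even slow flow can pull a bulge off its cell. An attached bulge grows, raising its membrane tension until it bursts, whereas a detached one stops growing and lingers. Against pads, I would credit that extra time to sucrose.

I will time from a radius of 0.2 μm to rupture, watching the connection throughout. If a gap opens or the bulge moves independently, I will log detachment as its own outcome and follow bulge and body separately. Anything that washes away or outlasts the movie gets censored.

Could I just delete the detached ones? No, because long-lived bulges have more chances to detach, so the remainder would be biased. I will report the detached fraction in each condition and lifetimes with and without them, using bootstrap intervals.

The evidence for this effect is limited and comes from E. coli, so I will check whether our longest survivors separate and then stop growing.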